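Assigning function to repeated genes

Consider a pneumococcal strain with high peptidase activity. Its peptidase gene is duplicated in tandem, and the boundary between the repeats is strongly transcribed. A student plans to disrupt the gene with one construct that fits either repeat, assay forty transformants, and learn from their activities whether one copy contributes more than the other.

Forty transformants need not include both knockouts. At pneumococcal patA, for unknown reasons, every recovered insertion can lie in the first copy, leaving the phenotype intact. Other loci may or may not behave this way, so uniform activity in unmapped clones cannot show redundancy.

Run copy-specific and junction PCRs on each clone alongside the parent. Keep those with one insertion and an intact duplication. If both knockouts are present, compare them. Otherwise, restrict the conclusion to the copy actually disrupted, and test the other separately before ranking the two.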